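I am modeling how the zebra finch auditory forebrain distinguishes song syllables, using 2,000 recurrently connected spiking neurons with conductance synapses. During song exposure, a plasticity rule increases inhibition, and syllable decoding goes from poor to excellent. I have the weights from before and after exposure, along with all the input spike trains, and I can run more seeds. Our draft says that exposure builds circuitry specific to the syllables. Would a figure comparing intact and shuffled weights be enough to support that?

Start by building a random network that has never heard song but has your exposed network's final excitation/inhibition balance. Stronger inhibition can keep firing asynchronous and irregular, and that alone can deliver nearly all of a decoding gain. Your proposed figure cannot exclude this. Plasticity also fits inhibition to each cell's drive, so shuffling may wreck a network whose task never required learned wiring.

1. Calculate the balance before and after exposure as g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|). G is mean peak conductance including weights, τ is synaptic decay time, V_rest is resting potential, and V_I and V_E are reversal potentials.

2. Draw the control's weights from the pre-exposure distribution, since drawing from the learned one amounts to another shuffle. Multiply the inhibitory weights by g_after/g_before, switch plasticity off, and use the same inputs. If excitation also moved substantially, consider matching each connection type's mean.

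3. During song, compare rates, interspike interval variability, pairwise correlations, and variance in the leading principal components with the exposed network's. Asynchronous irregular firing roughly means rates under 20 Hz, coefficients of variation of 0.8–1.5, and mean correlations under 0.05. If the regimes differ, sweep g and choose by these statistics.

4. Run your shuffle within connection types and inspect the same statistics.

5. Fit fresh readouts to all four frozen networks. From held-out accuracies, calculate F = (exposed − control) / (exposed − initial), with intervals across seeds.

An F near zero means that a suitable firing regime suffices, and your draft should change even if shuffling abolishes decoding. Shuffled accuracy below the initial level itself suggests damage. A clearly positive F with comparable dynamics supports a benefit from learned circuitry.

The evidence for near-complete recovery is narrow, so repeat this with more confusable syllables or with syllable order, where structure may matter more.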